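A real effect can disappear when the reference condition pushes the measurement the same way.

Consider an antiviral coating tested against bare stainless steel. During long wet contact, steel itself can sharply reduce the amount of some viruses recovered, so a working coating seems to add nothing. An inert plastic surface exposes the steel's contribution. Any comparison measures only what is added beyond the reference's own activity.

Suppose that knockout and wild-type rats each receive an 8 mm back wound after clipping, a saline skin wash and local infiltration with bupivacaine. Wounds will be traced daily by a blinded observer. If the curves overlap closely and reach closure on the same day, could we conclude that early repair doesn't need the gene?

Here too the reference is treated, and its treatment could imitate the effect being sought.

| Role | Surface test | Rat wounds |
|---|---|---|
| Tested change | Coating | Gene loss |
| Reference | Bare steel | Injected wild type |
| Hidden activity | Less virus | Possibly slower closure |
| False verdict | Useless coating | Dispensable gene |

The conclusion would be premature. In mice, bupivacaine at the site can slow early closure for days and remove a real genotype difference, even when both groups receive it and the closure day is unchanged. Laboratories report mixed results, and in rats this is a suspicion to test.

One added reference group won't suffice, since the drug may affect the genotypes unequally. Randomise both to bupivacaine or saline, with vet-approved alternative analgesia throughout, and compare the genotype gaps over days 0–5. Masking should appear as slower wild types and a reduced gap under the drug. Until then, report that no difference was detected under local bupivacaine and that the gene's role is unresolved.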